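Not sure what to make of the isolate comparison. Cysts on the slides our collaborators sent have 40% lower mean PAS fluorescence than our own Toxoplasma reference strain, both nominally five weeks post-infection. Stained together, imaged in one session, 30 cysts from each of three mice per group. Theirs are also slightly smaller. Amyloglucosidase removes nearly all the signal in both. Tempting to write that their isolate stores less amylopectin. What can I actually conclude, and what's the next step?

You can conclude that their cysts give less PAS signal in these preparations, but not yet that the isolate stores less amylopectin. The digestion supports the signal being glucan, consistent with amylopectin, in both groups. However, isolate is confounded with laboratory, and staining together only controls the final steps.

I'd consider these explanations first:

- Preparation may differ, especially fixation and storage. Purified cysts fixed and stored in cold methanol give weaker PAS fluorescence than paraformaldehyde-fixed cysts kept in PBS, which can mimic lower amylopectin. Delay before fixation also matters, and in widefield, 3 µm versus 5 µm sections alone could give a 40% drop.
- The infections may not be equivalent. Amylopectin varies between cysts and over time, and mouse strain, dose and route could shift cyst maturity at five weeks.
- Size may bias the measurement. Small or glancing profiles contain proportionally more dim edge and may not fill the section's depth.

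Start by asking how their slides were fixed, stored and shipped. If only they used methanol, check how much of the gap it explains by splitting one reference preparation between the two protocols. If these are sections, ask for their blocks, then recut both sets on one microtome and stain together, including digested and buffer-only neighboring sections. Meanwhile, plot background-subtracted intensity against cyst diameter for each mouse, and in sections compare a host structure such as vessel basement membrane. If that is also about 40% dimmer, preparation is the likely cause, although a match doesn't exclude selective glucan loss. Analyze mouse means, since your n is three per group rather than 90.

If the gap survives, the deciding experiment is to infect matched mice with both isolates in one facility, process them identically and measure blind. Fix purified cysts in 4% paraformaldehyde for 30 minutes and store in PBS at 4 °C for equal times. Five or six mice per group is a reasonable starting point, ideally at two time points to separate lower storage from slower development. Inducing bradyzoites side by side in culture is a cheaper alternative, though it only tests culture cysts. Back up a storage claim with electron microscopy or an enzymatic glucan assay normalized to parasite number.

For now, you could write: "Mean PAS fluorescence was 40% lower in cysts of the collaborators' isolate, although isolate effects could not be separated from differences in fixation, storage, tissue preparation and infection conditions."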